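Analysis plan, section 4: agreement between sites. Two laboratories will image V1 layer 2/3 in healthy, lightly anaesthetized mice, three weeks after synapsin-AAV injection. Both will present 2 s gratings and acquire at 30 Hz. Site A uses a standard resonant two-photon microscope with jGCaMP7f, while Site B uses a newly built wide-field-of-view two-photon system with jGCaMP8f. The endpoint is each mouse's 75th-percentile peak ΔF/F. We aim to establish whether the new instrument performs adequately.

Site B's expected score will be Site A's multiplied by 0.4, the approximate jGCaMP8f-to-jGCaMP7f ratio for this stimulus and frame rate. Requiring equal scores would condemn a working microscope. Single-spike sensitivity, which favours jGCaMP8f, will not be used for scaling, because 33 ms sampling misses its short peaks and its signal probably accumulates less during spike trains.

As support for this ratio is limited, Site A will also image jGCaMP8f mice with identical gratings, frame rate and processing. Their per-animal scores will define the acceptance range for the new instrument.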